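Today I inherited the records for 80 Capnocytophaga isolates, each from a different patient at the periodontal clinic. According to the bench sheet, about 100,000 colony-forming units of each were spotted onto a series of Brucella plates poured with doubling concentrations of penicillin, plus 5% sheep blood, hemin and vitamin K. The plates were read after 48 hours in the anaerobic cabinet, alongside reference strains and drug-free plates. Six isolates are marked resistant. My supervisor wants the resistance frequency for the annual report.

Can I take the 74 susceptible results at face value? With this genus, that depends on how the MICs were obtained. Gradient strips tend to underread penicillin MICs in anaerobically grown Capnocytophaga and in fastidious anaerobes, so a strip survey can miss a substantial share of the resistance. Had these been strip readings, I would need agar dilution on all the apparently susceptible isolates, or on a random sample, before trusting a low rate.

But the penicillin here was poured into the agar at doubling concentrations, and the isolates were spotted on top. That is agar dilution. Every isolate already has a reference result, and no strip was involved. I can do the usual analysis.

1. I will check that the reference strains fell within their accepted ranges and that each isolate grew on the drug-free plate. An isolate that failed to grow there has no valid MIC and needs repeating.
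2. I will make sure the concentrations spanned the breakpoint, and record its value and source.
3. I will compare each recorded MIC with that breakpoint to verify the count of six. There is one isolate per patient, so I have no duplicates to remove.
4. I will divide resistant isolates by isolates tested. If the records hold up, that is 6/80, or 7.5%.
5. I will attach a Wilson 95% interval, which behaves well with small counts. It comes to about 3.5% to 15.4%.

Subject to those routine checks, the entry will read: "By agar dilution, 6 of 80 Capnocytophaga isolates were resistant to penicillin (7.5%, 95% confidence interval 3.5% to 15.4%)."

I will specify that the figure describes this clinic's isolates. It needs no second method, upward adjustment or warning about missed resistance, so I should be able to finish it from the existing records this afternoon.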